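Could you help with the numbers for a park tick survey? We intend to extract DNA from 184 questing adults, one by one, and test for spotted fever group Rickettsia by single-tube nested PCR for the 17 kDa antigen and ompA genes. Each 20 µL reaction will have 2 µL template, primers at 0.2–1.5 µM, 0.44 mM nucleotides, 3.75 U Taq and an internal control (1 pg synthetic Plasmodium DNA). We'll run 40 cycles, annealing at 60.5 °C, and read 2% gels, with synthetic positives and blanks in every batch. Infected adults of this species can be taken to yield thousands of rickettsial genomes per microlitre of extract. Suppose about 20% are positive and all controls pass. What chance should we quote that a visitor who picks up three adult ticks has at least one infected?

With a single-tube nested PCR, all the primers share one supply of polymerase and nucleotides, so competition could cost some sensitivity. That would make 20% an underestimate if many infected ticks carried barely detectable amounts of Rickettsia. Here, though, 2 µL of extract delivers at least a couple of thousand genomes, whereas such assays typically detect roughly tens of copies. Sensitivity would have to fall around a hundredfold to matter, which is unlikely with ample enzyme and nucleotides, 40 cycles and passing controls. You can use the 20% as it stands.

Treating the three ticks as independent draws from the population you sampled, each has a 0.8 chance of being uninfected. The chance that all three are uninfected is 0.8 × 0.8 × 0.8 = 0.512, so the chance that at least one is infected is 1 − 0.512 = 0.488, or about 49%.

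For the sampling uncertainty, about 37 positives among 184 ticks gives a 95% confidence interval for prevalence of roughly 15–26%. Putting those limits through the same calculation gives roughly 39–60%.

I would quote it this way: “A visitor who picks up three adult ticks has about a one in two chance (roughly 40–60%) that at least one carries spotted fever group Rickettsia.” That figure describes carriage by the ticks, and the chance of the visitor becoming ill is much lower.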